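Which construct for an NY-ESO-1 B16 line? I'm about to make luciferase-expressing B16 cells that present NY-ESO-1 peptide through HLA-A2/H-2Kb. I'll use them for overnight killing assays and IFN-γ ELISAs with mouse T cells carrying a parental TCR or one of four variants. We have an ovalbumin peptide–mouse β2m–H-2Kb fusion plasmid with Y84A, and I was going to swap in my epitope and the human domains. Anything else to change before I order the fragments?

Yes, change the scaffold. What you describe gets no response on B16 from T cells that readily kill peptide-pulsed targets. Replacing Y84A with a disulfide trap while keeping mouse β2m fails too. You could end up rejecting five receptors because of your target line.

The trimer that gives specific killing and cytokine release has the human β2m leader, human β2m, native Y84 and H74L. It isn't clear which of those differences does the work, so take them all.

**Build it.** From the N-terminus, encode:

- the human β2m leader
- your NY-ESO-1 epitope
- a glycine-serine linker of 15 residues, with no cysteine
- mature human β2m
- a glycine-serine linker of 20 residues
- the heavy chain, including its membrane anchor

That heavy chain takes α1 and α2 from HLA-A2 and α3 from H-2Kb so that mouse CD8 can engage. Restore tyrosine at 84 and change histidine 74 to leucine. Both positions use mature numbering.

**Stain it.** An antibody to human β2m will tell you whether the protein is on the surface. Don't treat a bright stain as proof that your TCRs see it.

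**Control it.** Make the same trimer with an irrelevant epitope. Since you're comparing variants, include a nearly nonbinding TCR too, because this trimer can coax some response out of poor receptors. That happens more on MC38 than on B16, in case you switch lines later.

**Check any negative.** Put the untethered hybrid heavy chain into a separate batch of B16. Pretreat those cells and your trimer line with IFN-γ, and pulse the untethered cells with 10 µM NY-ESO-1 peptide, using the C9A variant to avoid stray disulfides. Wash, then split one T-cell preparation between the targets at 2:1. If specific killing appears only with pulsing, look to the construct.

Put the redesigned trimer, its irrelevant-epitope partner and the untethered chain on the same order.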